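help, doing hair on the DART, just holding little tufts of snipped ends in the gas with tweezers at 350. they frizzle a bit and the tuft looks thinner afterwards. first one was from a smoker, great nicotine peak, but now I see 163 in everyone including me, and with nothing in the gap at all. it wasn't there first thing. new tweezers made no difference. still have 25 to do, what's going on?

Most likely, bits of the smoker's hair have been sucked into the inlet and are still giving off nicotine. That fits the thinning tufts and the 163 with an empty gap. Pause the samples, as you can't trust that peak for now.

1. Turn the heater off, let things cool, and remove the ceramic transfer tube if you have one. Swap it, or sonicate it in methanol for 10 minutes and dry it thoroughly.
2. Check the orifice for lodged hair. Wipe the inlet face, DART cap and surfaces below with methanol, wearing fresh gloves.
3. Reheat and run the empty gap. If 163 is back to this morning's level, carry on.
4. If it persists, leave the hot gas running for 20 to 30 minutes. A falling signal suggests residue baking off. If it stays level, clean the interface and inlet capillary or cone according to the manual.

For the remaining 25, enclose each tuft in fresh filter paper, which holds the hair back but lets vapours through. Fold a 7 cm disc in half twice, put about 5 mg in the cone's tip, and clamp it shut with the tip on the gas axis. Run for about 30 seconds at 350 °C.

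Paper can cost some signal, so check the nicotine response on spare smoker's hair. If it still frizzles, you're scorching it, so try 200 to 250 °C. Get a clean blank with an empty cone after that and between samples, and run known smokers last.

Repeat everything since the first smoker, including yours. If the blank won't clear today, the hair will keep in separate foil packets.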